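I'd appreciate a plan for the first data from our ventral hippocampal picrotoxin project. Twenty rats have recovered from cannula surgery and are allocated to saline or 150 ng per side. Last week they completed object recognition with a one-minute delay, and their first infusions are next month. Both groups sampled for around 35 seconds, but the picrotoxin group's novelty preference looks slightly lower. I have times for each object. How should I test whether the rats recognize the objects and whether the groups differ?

A rushed report would call the lower mean a deficit without testing it. In rats under ventral picrotoxin, it could also mistake seizure effects for forgetting. Your dose is published as subconvulsive, yet it can shorten sampling and bring on signs such as wet dog shakes in most animals, even without stressors, as can 100 ng.

Your rats have not been infused yet, so the drug cannot have affected these scores. There is no reason to rescore them for drug-induced seizures. Treat this as a routine baseline.

Apply your normal exclusion of less than 5 seconds of exploration in either phase. Compute (novel − familiar)/(novel + familiar) per rat, and test each group against zero. Then compare groups directly with an unpaired test. A reliably positive index supports recognition in the usual way, and any group gap predates treatment.

Describe the task without claiming that it bypasses the hippocampus, since inactivating the dorsal part can impair it at one minute. Labs report differing outcomes, so check your dose in a pilot before next month.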